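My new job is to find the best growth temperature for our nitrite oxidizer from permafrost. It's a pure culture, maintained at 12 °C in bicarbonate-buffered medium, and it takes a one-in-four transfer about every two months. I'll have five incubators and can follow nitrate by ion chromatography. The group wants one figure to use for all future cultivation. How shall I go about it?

The figure has to hold indefinitely, yet one batch gives me only two doublings. Whenever a test is that short in generations, the organisms are still running partly on what they built beforehand. A setting could speed them up today while injuring them a little faster than they can repair, and I wouldn't see the deficit until later.

In my case the head start comes from growth at 12 °C, and the possible injury from the warmer incubators. So any error would probably be on the warm side, and I could end up moving the whole collection somewhere it slowly fails.

I know that a cold-adapted ammonia oxidizer can be quickest initially at a temperature it can't sustain, and go on slowing past its second passage. Cumulative heat damage is only the likely explanation. For a nitrite oxidizer this is just a suspicion, which serial transfer should settle.

I'll set up triplicates at 6, 9, 12, 15 and 18 °C from one culture. The early favourite, its neighbours and the 12 °C control will get at least three passages, always one in four and at the same nitrate concentration. I'll plot rate and final nitrate by passage, adding another if the trend is ambiguous. I'll ask for at least a year, and recommend the fastest temperature that shows no continuing decline against the control.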